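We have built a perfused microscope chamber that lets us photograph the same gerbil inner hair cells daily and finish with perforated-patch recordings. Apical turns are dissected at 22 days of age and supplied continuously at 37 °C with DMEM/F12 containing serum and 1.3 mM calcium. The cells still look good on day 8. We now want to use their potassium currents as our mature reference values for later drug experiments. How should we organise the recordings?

Your hair bundles are sitting in 1.3 mM calcium all week, whereas endolymph contains only tens of micromolar. Millimolar calcium closes most resting transducer channels and removes a depolarising current that keeps the cells mature. Continuous perfusion does not correct this, and perforated patch cannot recover currents lost before recording.

Eight days of recordable cells is realistic, but expect fast BK current to disappear by about day 5. The immature inward rectifier I_K1 should return, reaching around 100 pA by day 8. Your reference values would therefore describe regressed cells.

1. Change the reservoir medium from the first day. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the concentration in the chamber outflow. This matters most, because it increases resting transducer current and helps preserve BK current.
2. Take your mature reference from acute tissue. Also run untreated chambers in both media for as long as any drug exposure, and record all groups in the same bath solution.
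3. Step from −84 mV to near −25 mV and read BK current at 0.7–1 ms. Make sure that your access resistance lets the clamp settle by then.
4. Subtract this early value from the current at about 160 ms to obtain the delayed rectifier. It stays large in regressed cells, so total outward current can mislead.
5. Measure KCNQ4 current as peak minus steady deactivating inward current at −124 mV.
6. Hyperpolarise from −64 mV to identify I_K1, which activates and rectifies inwardly. Fitting leak at very negative voltages would remove it.

Neither photographs nor resting potentials can replace these measurements. Later, remember that drugs which block transduction or depolarise the cells may change the currents indirectly. The expected timings come from small samples, so record some explants on days 3 and 5 to check them in your chamber.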